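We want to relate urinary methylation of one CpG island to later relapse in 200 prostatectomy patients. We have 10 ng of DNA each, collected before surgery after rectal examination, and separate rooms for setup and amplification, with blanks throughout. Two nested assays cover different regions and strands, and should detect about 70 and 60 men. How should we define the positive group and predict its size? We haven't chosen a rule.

Carryover is the first fear with nested PCR, but your separate rooms and blanks already address it.

The harder issue is turning two readings of a scarce target into one label. Where each reading depends on its own few molecules, a negative may only mean that none arrived. Demanding agreement compounds those misses, and choosing one reading ignores what the other caught.

Your assays read templates separated by fragmentation and bisulfite treatment. That is probably why such pairs often detect substantially different patients in urine, even after a rectal exam. Requiring both, or using just one, would put men with detectable methylation into your negative group and could blur an association with relapse.

Run both on everyone, define positive as amplification in either, and carry forward the stronger signal as one variable. To predict the group size, begin with independence: 70 + 60 − (70 × 60)/200 = 109. Then discount for shared shedding, using 70 + 0.7 × (109 − 70), or about 97. The 0.7 is thinly supported, so check it in a pilot with real urine and update your power calculation.

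Include cancer-free men in that pilot, since this rule also collects both assays' false positives. Separate rates of 6% and 5% would become roughly 9%. Decide whether that is tolerable, and fix the rule before looking at relapse outcomes.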